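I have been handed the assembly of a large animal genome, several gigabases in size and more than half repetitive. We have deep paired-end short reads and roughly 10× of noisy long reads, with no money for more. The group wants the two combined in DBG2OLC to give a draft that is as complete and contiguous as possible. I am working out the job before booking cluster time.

My instinct is to supply every short-read contig, but DBG2OLC uses them as anchors for finding overlaps between long reads. Collapsed repeats would link unrelated reads, shallow contigs are often errors, and tiny ones offer few informative k-mers. Keeping everything could leave the draft shorter and more fragmented, so choosing anchors deserves most of my attention.

1. I will build unscaffolded contigs with SparseAssembler and tabulate their lengths and depths.

2. I will plot depth against length to find the single-copy band, where long contigs cluster. Nominal coverage would mislead me, because assemblers often report k-mer depth, roughly C × (L − k + 1)/L for trimmed coverage C, read length L and assembly k-mer size k.

3. I will keep contigs longer than about 300 bp at half to 1.5 times the central depth, adjusting from the plot. This may discard most contigs and approaching half their bases, but the long reads can restore that sequence. If heterozygosity or single-copy sex chromosomes produce real half-depth contigs, I will test a lower floor.

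4. I will assemble with long reads of at least 1 kb, starting from `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Chimera removal stays on despite the low coverage.

5. Evidence for the gain is thin, so I need an unfiltered control with identical settings. Then I will vary cutoffs and parameters, comparing N50 and total length together and setting `LD 0` whenever the contigs change.

6. I will use the same contig set for consensus, then polish with short reads.

7. Since misjoins and duplication can inflate both measures, I will check BUSCO recovery and map the short reads back, looking for high proper pairing and unimodal depth and insert sizes.

I should also warn the group that repeats will remain incomplete.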